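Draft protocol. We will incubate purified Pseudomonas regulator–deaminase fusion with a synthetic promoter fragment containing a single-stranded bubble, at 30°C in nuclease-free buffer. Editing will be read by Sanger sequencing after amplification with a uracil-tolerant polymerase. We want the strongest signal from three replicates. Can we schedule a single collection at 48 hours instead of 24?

Comments. A long wait before counting altered molecules raises the question of whether they could be displaced. That takes reproduction, with some types multiplying faster, as possibly happens when broken copies of a phage-defence plasmid replace working ones in a cloning strain. In growing bacteria, deaminase editing can decline after about a day, probably because edited cells lose the competition.

These tubes contain only protein, DNA and buffer. Nothing reproduces, and nothing removes uracil. The enzyme may lose activity, but that would only level the curve off, so the later collection is sound.

1. Set up three reactions and a control without enzyme.
2. Stop them together at 48 hours.
3. Amplify, sequence and score C-to-T changes against the control.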